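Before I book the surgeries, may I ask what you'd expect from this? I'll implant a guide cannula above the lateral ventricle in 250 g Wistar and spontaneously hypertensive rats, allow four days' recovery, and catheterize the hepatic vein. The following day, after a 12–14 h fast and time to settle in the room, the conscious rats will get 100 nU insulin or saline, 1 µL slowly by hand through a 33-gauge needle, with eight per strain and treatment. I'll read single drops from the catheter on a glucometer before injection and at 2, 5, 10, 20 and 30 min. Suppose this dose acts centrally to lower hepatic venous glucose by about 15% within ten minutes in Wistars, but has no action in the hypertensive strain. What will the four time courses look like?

Hepatic venous blood has just left the liver, so its glucose responds quickly when autonomic signals change hepatic output. After an overnight fast, I'd expect a fairly steady baseline. Your 100 nU is only a few picograms of insulin, far too little to act peripherally even if it all escaped the brain.

Those same autonomic pathways respond to stress, so could the injection or sampling move glucose? A slow 1 µL injection is small against a few hundred microlitres of cerebrospinal fluid. Six drops amount to roughly 0.3 mL at most, from about 16 mL of blood, and the catheter spares the rat repeated needle pricks. Handling might cause a small rise, perhaps larger in the hypertensive rats, but each strain has its own saline group undergoing the same procedure. That shared rise wouldn't create or erase an insulin-versus-saline difference.

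So I'd expect the Wistar insulin curve to start falling over the first few samples and sit about 15% below its saline control by ten minutes, for example around 85 mg/dL against 100. Whether it stays down or recovers at 20 and 30 minutes depends on how long the action lasts. The Wistar saline curve should be roughly flat. Both hypertensive curves should also be roughly flat and overlap each other, although their baseline may differ from the Wistars'. Plotted as change from baseline, only the insulin-treated Wistars should show a clear fall.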